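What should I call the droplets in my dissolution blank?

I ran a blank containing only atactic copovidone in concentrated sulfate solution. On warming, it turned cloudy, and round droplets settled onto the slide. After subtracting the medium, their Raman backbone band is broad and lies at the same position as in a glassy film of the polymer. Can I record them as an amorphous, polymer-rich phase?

Yes, you can. A band matching an amorphous reference becomes misleading when the substance could have crystallized into a form missing from your references. That is a real concern for drug droplets, which can turn crystalline while staying round.

Your blank contains no drug, however, and copovidone is an atactic random copolymer whose irregular chains cannot pack into a lattice. There is no hidden polymorph to share that band. Record the droplets as a hydrated, amorphous, polymer-rich phase produced by salting out, and note the temperature and sulfate concentration.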